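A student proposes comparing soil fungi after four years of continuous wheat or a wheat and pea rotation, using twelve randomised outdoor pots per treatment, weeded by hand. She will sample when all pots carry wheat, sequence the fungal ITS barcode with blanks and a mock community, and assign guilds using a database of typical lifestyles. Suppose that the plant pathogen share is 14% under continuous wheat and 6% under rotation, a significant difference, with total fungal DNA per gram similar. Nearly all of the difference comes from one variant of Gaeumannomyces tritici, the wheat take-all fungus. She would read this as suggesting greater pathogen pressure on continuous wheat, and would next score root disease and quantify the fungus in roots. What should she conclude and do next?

Guild databases assume that a name predicts a lifestyle, which often fails when a genus contains pathogens, endophytes and decomposers. Is that what is happening here? Nearly all the difference comes from one identified organism, a well-established root pathogen of the very crop in the pots, so the result hardly depends on vague guild labels. ITS can blur close relatives and cannot measure virulence, but she is only claiming a suggestion and will examine the roots next.

Could the share have risen because other fungi declined? Similar total fungal DNA per gram argues against that. Barcode copy number and primer bias could distort the absolute percentages, but they should affect the same variant similarly in both treatments. The blanks and mock community give her a reasonable check on technical artefacts.

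What about the comparison itself? Sampling peas against wheat would confuse the current host with cropping history, but every pot will carry wheat. Grass weeds could sustain the fungus through the pea years, but the pots are weeded, and such carryover would tend to shrink the difference. Twelve randomised pots per treatment provide real replication.

The most interesting objection is take-all decline. I know from the biology of this disease that prolonged wheat cropping can build up antagonistic microbes, so disease may ease while the fungus remains detectable. Four years could fall near the peak or early in that decline, and pots need not follow field timing. Soil DNA could also partly reflect dead material from earlier crops. These are real risks to equating abundance with damage, but root scoring and quantification in roots are exactly the measurements that would expose a mismatch. Neither calls for a different experiment.

She should conclude that continuous wheat has more take-all fungus DNA in its soil, suggesting greater pressure from this particular pathogen, with the effect on disease still to be measured. I am fairly confident in that reading, and she should score the roots and quantify the fungus in them as she intends.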